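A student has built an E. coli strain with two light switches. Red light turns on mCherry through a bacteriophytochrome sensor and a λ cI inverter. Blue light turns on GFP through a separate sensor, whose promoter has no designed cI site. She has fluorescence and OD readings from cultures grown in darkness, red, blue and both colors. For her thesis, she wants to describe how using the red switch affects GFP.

**1. Most people would first treat blue alone as the undisturbed baseline and expect added red to drain ribosomes from GFP. What does that miss?**

The inverter keeps mCherry off by making cI, so cI is high without red and low with it. High cI can depress a circuit that has no designed target for it. Her baseline may therefore be suppressed, and she should provisionally expect red to raise GFP.

**2. What should she calculate?**

Using background-corrected GFP per OD at the same blue intensity, she should take R = GFP with red / GFP without red. A value above one suggests suppression associated with cI, and a value below one suggests mCherry burden. Near one, the circuits may be independent or the effects may cancel.

**3. How can she test the explanation?**

She should repeat the measurement with the same red sensor lacking the inverter. If GFP stops depending on red, the inverter is implicated, although the mechanism remains open. This control reverses the light response and can weaken output severalfold, so it does not match burden. Evidence for the effect is limited, and she must measure its size herself.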